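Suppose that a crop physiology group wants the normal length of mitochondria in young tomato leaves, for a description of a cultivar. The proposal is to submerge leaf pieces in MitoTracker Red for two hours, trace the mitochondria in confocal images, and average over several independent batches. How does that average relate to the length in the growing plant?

Write each batch mean as M = L + B + e, where L is normal length, B is any shift caused by preparation, and e is random error. Averaging shrinks e but leaves B. Subtracting one batch from another cancels B, so their agreement says nothing about its size.

In cut Arabidopsis leaves soaked for two hours in MitoTracker Red, B is positive: mitochondria measure longer than in unstained reporter leaves. Whether the dye or the soak produces this is unresolved, and B in tomato needs its own test.

To estimate L, remove both candidates. Use tomato expressing a mitochondrial reporter, and mount and image each unstained leaf in under four minutes. Call this mean F.

Now prepare matched reporter leaves stained (S) and soaked identically without dye (W). Measure blind, using the dye channel for S and the reporter channel otherwise. S − F estimates B, while W − F estimates the shift from soaking alone. S − W is insufficient, since any shared elongation cancels.

Accept the stain only if the confidence interval for S − F excludes every difference that matters. Otherwise, report F.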